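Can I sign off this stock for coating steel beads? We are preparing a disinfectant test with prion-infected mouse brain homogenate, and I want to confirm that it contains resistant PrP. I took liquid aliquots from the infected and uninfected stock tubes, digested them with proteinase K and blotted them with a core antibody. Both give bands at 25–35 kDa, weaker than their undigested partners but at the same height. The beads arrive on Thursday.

You cannot sign it off yet. Unshifted bands can represent resistant PrP when the protein was dried onto steel and digested there, provided matched uninfected carriers clear. Your aliquots were digested as liquids and never met the beads, so the conventional criterion applies. Normal PrP should vanish, and disease-associated PrP should drop about 6–8 kDa to roughly 19–30 kDa. Full-length signal in both stocks points to incomplete digestion. Repeat with fresh enzyme, titrating if necessary, and accept the stock once the uninfected lane is empty and the infected lane shows the shifted core.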